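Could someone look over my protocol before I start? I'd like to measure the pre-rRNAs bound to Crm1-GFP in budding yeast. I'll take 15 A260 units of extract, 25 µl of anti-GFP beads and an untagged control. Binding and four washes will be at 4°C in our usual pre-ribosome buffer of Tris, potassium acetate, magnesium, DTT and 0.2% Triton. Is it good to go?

Best answer: You're borrowing extraction conditions that were established for a different kind of interaction. Any procedure that frees material from its surroundings can take more than intended, and the readout won't distinguish removed from never present. Cytometrists meet this when enzymes used to lift macrophages dim a surface marker, probably by cleaving it.

For you, the vulnerable item is the link between exportin and particle. You could have plenty of Crm1 on the beads and conclude that it carries nothing.

That buffer works for assembly factors but can reduce every Crm1 pre-rRNA signal to background, even nucleolar 35S. The cause hasn't been identified, so don't just swap detergents. Make 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM vanadate, with protease and RNase inhibitors. Add 500 µl to 250 µl of extract prepared in low-salt HEPES/magnesium buffer with cycloheximide. Bind for two hours and wash in the phosphate buffer, keeping NP-40 at 0.2% for both. You needn't supply Ran, and should see 35S, 27S and 20S above your untagged control.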